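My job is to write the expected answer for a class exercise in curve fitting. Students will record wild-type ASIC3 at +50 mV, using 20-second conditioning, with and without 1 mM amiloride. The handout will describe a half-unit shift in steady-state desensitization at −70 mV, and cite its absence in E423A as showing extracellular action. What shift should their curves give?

Copying the handout's number means trusting a mutation to have changed just one property. Proteins are too interconnected for that to be automatic. Disabling proofreading in an enzyme that charges transfer RNA can slow charging too, though nobody knows why.

E423A alters drug-free desensitization, so its missing shift needn't mean missing binding. If I assume an external, voltage-independent site, I may promise too large an effect and mark good recordings wrong.

In fact, the shift almost disappears at positive voltage, probably because amiloride leaves the pore, although its slowing of desensitization remains. I'll put about 0.1 unit in the key and supply solutions spaced 0.05 unit apart around pH 7.1. Students will also record at −70 mV in the same solutions, comparing midpoint shift and decay separately across voltage.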